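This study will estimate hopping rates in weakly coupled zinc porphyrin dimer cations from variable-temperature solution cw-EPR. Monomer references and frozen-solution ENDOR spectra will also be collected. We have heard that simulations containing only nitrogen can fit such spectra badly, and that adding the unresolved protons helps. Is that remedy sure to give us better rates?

Expect better fits, though greater accuracy in the rates is not assured. Nitrogen-only simulations can fail even when halved couplings match the room-temperature spectrum. What they lack could be the protons' modulation by hopping, or merely their static broadening.

We will fit a spin-distribution model to ENDOR and exchange the five largest isotropic proton couplings alongside four nitrogens per site. Our choice for setting the residual width is to refit the monomer with those couplings at each temperature. We will then fit only the dimer's rate, retaining temperatures where tumbling stays fast.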